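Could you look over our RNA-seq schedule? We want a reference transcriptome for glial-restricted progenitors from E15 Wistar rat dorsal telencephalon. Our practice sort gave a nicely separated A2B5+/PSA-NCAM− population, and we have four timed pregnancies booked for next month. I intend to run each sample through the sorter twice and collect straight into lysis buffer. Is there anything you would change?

Sorting straight into lysis buffer is customary, but here you would mostly sequence neurons. They make up almost four in five cells in that gate, and a second sort simply recollects them.

Collect live cells instead. Give them a week on fibronectin/laminin in serum-free DMEM/F12 plus N2-type supplements and bFGF (10 ng/mL). Split twice, throwing away whatever fails to attach. Poor survival and weak attachment eliminate the neurons. Evidence for this is thin, so verify the loss of βIII-tubulin+ cells in a spare well before harvesting, and call your reference culture-expanded.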